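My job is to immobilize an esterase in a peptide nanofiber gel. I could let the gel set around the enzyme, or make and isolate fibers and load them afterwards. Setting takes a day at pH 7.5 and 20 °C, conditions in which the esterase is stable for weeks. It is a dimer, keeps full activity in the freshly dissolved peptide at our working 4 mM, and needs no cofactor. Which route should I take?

A day out of the refrigerator would worry most people, but this enzyme lasts far longer than that.

The first route does put a protein among the unassembled pieces of its future support. That becomes costly when the pieces inhibit it, however benign the finished structure may be. RubisCO suffers this way with cationic dipeptide monomers, which is why its nanotubes should be formed and freed of monomer before loading.

For that to apply here, the dissolved peptide would have to inhibit my esterase, and it doesn't at the very concentration I will use. Isolating fibers would mean spending days to remove something harmless. I will mix the enzyme with 4 mM peptide and let the gel set around it.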